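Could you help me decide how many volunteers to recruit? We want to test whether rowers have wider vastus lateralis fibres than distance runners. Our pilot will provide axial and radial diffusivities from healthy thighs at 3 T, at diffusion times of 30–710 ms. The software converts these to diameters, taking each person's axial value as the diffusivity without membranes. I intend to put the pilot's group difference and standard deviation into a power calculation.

Calculate the sample size under several choices of free diffusivity, D0, after checking that the difference keeps its sign. Random permeable barrier diameters depend strongly on that input. A high D0 lowers them and compresses differences, while a low one enlarges both. A common error preserves order, but rowers and runners need not have a common error, and lifelike diameters won't tell you.

Start with each person's regional radial curve, leaving D0, time scale τ and density ζ free. Divide fitted D0 by axial diffusivity averaged above 50 ms, and average that ratio over the pilot. Expect about 0.9, although this figure comes from one scanner. Refit with D0 at the axial value, at your ratio and beneath it.

For all four analyses, compute diameter as 2√(D0·τ)/ζ, then recalculate both the group difference and its standard deviation. Don't substitute permeability as an endpoint, because these fits don't recover it reliably.

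If the sign holds throughout, budget with the resulting range of sample sizes in view. If it flips, don't base recruitment on this pilot difference.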